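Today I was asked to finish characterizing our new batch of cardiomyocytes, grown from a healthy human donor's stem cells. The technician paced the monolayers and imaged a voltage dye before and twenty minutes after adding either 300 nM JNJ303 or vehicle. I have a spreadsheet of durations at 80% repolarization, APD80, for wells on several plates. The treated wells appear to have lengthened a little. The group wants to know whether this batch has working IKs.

These numbers come from the balance of inward and outward currents during each beat. The dye follows membrane voltage, and if a drug removes some outward current, the signal takes longer to return to rest. Extra inward current could do the same, so my reading depends on knowing what the drug blocks.

I would hesitate if these were zebrafish hearts. JNJ303 is over a thousand times weaker on their Kv7.1/KCNE1, and the prolongation it causes at 10 µM probably comes from something else. There I'd want a longer late phase and a stronger response after IKr block before naming IKs.

But these cells are human. JNJ303 half blocks the human channel at somewhat under 100 nM, and 300 nM is a sensible few times that. The drug is being used on its established target at an appropriate dose, so I can do the ordinary analysis.

First, I'll check the pacing log and drop wells that failed to follow the stimulus, applying one rule to both treatments. I'll also confirm that each entry averages about ten steady beats.

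Second, I'll take every well's APD80 at twenty minutes, subtract its starting value, and express that as a percentage of the starting value.

Third, I'll subtract the average vehicle change from the average drug change on each plate. The effect looks small, and drift during imaging could account for part of it.

Fourth, I'll average those differences across plates and calculate a confidence interval, noting that all the plates represent a single batch.

If the lengthening clearly exceeds vehicle, I'll tell the group that the batch has functional IKs that contributes to repolarization. If it doesn't, I'll say we detected no contribution under these conditions, since IKs can be present and have little influence in unstimulated cells. I can finish this from the existing records.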